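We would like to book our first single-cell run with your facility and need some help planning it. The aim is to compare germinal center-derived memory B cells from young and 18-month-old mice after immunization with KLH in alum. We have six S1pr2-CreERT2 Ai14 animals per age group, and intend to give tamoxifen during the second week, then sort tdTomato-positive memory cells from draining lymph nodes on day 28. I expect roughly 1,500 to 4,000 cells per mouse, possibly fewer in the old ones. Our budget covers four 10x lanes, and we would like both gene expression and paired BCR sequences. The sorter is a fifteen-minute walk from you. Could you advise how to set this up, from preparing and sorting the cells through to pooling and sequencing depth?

I'd use 10x 5' gene expression with mouse BCR and Feature Barcode libraries, hashtagging each mouse so animals remain your replicates. Process three young and three old mice on each of two days, splitting each day's pool across two lanes. This keeps age separate from batch and protects against a clog. Stagger immunizations so both harvests fall on day 28, and dose tamoxifen by weight, for example on days 8, 10 and 12.

Dissociate the nodes gently in cold PBS with 2% FBS. Fc block, then stain each sample with your sort panel and its own titrated TotalSeq-C mouse hashtag, washing three times. Barcoded CD73, CD80 and PD-L2 antibodies are useful additions for resolving memory subsets. Sort live, single CD19+ tdTomato+ CD38+ GL7- CD138- cells through a 100 µm nozzle, using an aged reporter-negative control for autofluorescence if available.

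Even with later tamoxifen, S1pr2-CreERT2 can label activated cells that become memory outside germinal centers, so an age difference could reflect a changed mixture. Their share is uncertain, possibly half, so check each mouse for unswitched, nearly unmutated cells low in CD80 and PD-L2, and compare ages with and without them. Keep the sort broad, since isotype gates lose genuine GC-derived cells and antigen bait can enrich the others.

Collect each day's six samples into one chilled, serum-coated 1.5 ml tube containing medium with 10% FBS, recording counts per mouse. Take every cell from the old animals. The walk is fine on ice, but aim to load within an hour of finishing. We would spin once at 400 g for five minutes in a swinging bucket, leave about 50 µl, and count a small aliquot, aiming for over 85% viability.

From 18,000 to 48,000 sorted cells, plan on recovering 30 to 50%, or roughly 450 to 2,000 per mouse, most with paired BCRs. That supports comparisons of major subsets, isotypes and mutation loads, but will miss rare clones. Aim for 40,000 read pairs per cell for expression and 5,000 each for BCR and antibody libraries. Compare expression by pseudobulk per mouse, and exclude immunoglobulin variable genes from clustering.

Before booking, pilot the sort and spin with a spare mouse of each age if possible. If yields are poor, use one lane per day. Send us your immunization dates so we can coordinate both runs with the sorter.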